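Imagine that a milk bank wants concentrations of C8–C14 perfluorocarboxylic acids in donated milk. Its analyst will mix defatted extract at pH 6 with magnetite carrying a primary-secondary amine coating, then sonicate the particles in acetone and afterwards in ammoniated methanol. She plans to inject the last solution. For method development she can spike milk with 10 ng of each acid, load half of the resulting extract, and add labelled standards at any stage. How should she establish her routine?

**Which liquid should she regard as the eluate?**

She should regard the acetone as the eluate. Thirty seconds of sonication in it releases long-chain PFAS from this sorbent with no base present, so injecting only the last solution would miss what had already come off. Substituting an acetonitrile or methanol wash would not help, as both also release PFAS.

**How can she find out whether the basic step is worth keeping?**

Acetone is not known to release everything, so she should run the spiked milk and a blank, collecting the loading supernatant, acetone and basic solution separately. Labels must go in after collection, since adding them to the milk would correct away the losses she wants to see. Half of 10 ng is 5 ng, so each fraction's percentage is 100 × its blank-corrected amount / 5 ng.

**What should she do with those percentages?**

If the total falls well short, or the supernatant holds much, she traces that loss first. If the basic solution holds much, she analyses it along with the acetone. Failing either, she drops the basic step and analyses the acetone alone.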